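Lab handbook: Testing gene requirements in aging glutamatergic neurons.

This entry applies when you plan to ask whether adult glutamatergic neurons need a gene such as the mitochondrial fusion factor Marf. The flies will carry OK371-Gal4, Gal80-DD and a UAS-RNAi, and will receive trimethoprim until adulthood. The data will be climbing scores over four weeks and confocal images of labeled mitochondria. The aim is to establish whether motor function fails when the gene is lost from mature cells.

Choose the rearing temperature before starting the aging cohort. With nSyb-Gal4, trimethoprim at 25°C gives only partial repression, and Vps13D RNAi flies emerge already impaired. Rearing on the drug at 18°C greatly reduces that leak. Its importance with other drivers is not established, so test this one at both temperatures.

1. Cross the driver and Gal80-DD stock to your RNAi and to a control RNAi, including the mitochondrial label in both. The control separates knockdown from the effects of drug and temperature.

2. Rear each cross on 1 mM trimethoprim at both 18°C and 25°C, from egg to eclosion. Keep pupae at their assigned temperature, because the nervous system is still developing. Start the cool vials about ten days earlier, since they grow more slowly.

3. Image mitochondria in larval motoneurons and in freshly eclosed adults before induction. For Marf, look for fragmentation relative to the control from the same temperature. Cells can reveal leak too faint to affect behavior.

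4. Measure climbing on day 1 in all four groups. Counting empty pupal cases is no substitute, because damaged flies can eclose in nearly normal numbers.

5. Record every defect present before induction as developmental. Otherwise it could later be mistaken for very rapid adult degeneration.

6. Plan to induce the main cohort by moving new adults to plain food at 25°C, which removes the drug that stabilizes Gal80-DD. Schedule weekly climbing and imaging, so that each can be compared with its starting value.

7. Pick the rearing condition from the early checks. Keep 25°C only if both cells and climbing match the control there. If either is abnormal, rear the main cohort on trimethoprim at 18°C, and reserve the term adult-onset for defects absent at its baseline.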